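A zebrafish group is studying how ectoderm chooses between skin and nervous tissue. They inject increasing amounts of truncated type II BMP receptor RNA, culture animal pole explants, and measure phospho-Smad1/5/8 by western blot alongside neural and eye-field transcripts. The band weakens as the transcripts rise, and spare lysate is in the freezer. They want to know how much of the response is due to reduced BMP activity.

Assigning the whole response to BMP could count two effects as one. In Xenopus caps, this receptor can suppress Activin/Nodal–Smad2 at doses that only partly inhibit BMP, and the double loss favors retina.

A band's intensity scales with both pathway activity and the amount of sample. Dividing by a loading control removes the amount, and dividing by matched untreated tissue cancels the antibody's sensitivity. Provided total Smads are constant, remaining activity at dose d is:

R(d) = (phospho-Smad/loading at d) ÷ (phospho-Smad/loading at zero).

Call this B for Smad1/5/8 and A for Smad2. If fate F depends on both, small changes give:

ΔF ≈ (∂F/∂B)ΔB + (∂F/∂A)ΔA.

Isolating the first term requires ΔA ≈ 0. Therefore, measure both, titrate downward, and minimize B while A stays within control variation. If no effective dose satisfies this, replace the reagent or conclude dual inhibition.

Findings are mixed across laboratories, so measure A in the fish lysates. Even the second term's sign can change, since sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells. Compare fish explants with and without Activin/Nodal inhibition before using it to induce retina.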